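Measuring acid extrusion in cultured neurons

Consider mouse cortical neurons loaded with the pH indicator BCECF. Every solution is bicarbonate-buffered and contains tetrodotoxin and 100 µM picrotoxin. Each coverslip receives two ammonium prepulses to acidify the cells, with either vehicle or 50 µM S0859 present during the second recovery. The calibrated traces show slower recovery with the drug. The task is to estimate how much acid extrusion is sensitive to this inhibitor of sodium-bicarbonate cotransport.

Compare recovery rates at the same intracellular pH, because extrusion varies with acidity. Multiply each slope by the total buffering capacity to obtain the flux J, then calculate 1 − J_drug/J_control, allowing for any decline between vehicle pulses.

When a readout relies on GABA-A receptors, further controls are essential, since this dose of S0859 can eliminate their responses within minutes. Here, picrotoxin blocks those receptors during both recoveries, so that action cannot account for the slowing. Proceed normally and report the S0859-sensitive fraction of acid extrusion.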